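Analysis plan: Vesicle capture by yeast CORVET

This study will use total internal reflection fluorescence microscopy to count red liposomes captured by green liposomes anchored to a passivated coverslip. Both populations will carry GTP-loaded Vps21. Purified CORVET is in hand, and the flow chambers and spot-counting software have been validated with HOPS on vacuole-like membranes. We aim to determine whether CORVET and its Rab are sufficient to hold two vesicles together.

The primary analysis will use vesicles containing 10 mol% long-chain PI3P. Conventional vacuolar formulations supply only a tenth to a fifth of this, so poor capture on them could reflect unsuitable membranes and will not count as evidence against sufficiency.

Both populations will retain the complete background: dilinoleoyl PC (37.6 mol%), PE (18) , PS (4.4) and PA (2), with soy PI (18), ergosterol (8), diacylglycerol (1) and dye-labeled PE (1). Any trace anchoring lipid will come out of PC. We exclude minimal PC/PE and palmitoyl-oleoyl formulations because CORVET tethers them poorly even when PI3P is plentiful.

The outcome will be the fraction of green spots with a red partner. We will compare it with CORVET-free and Vps21-free chambers, treating independent vesicle preparations as replicates. HOPS will serve solely as an instrument control.

The chosen PI3P level has a narrow evidence base and may need adjusting at imaging concentrations. A secondary analysis will therefore cover 1, 5, 10 and 15 mol%, balanced by PC at 46.6, 42.6, 37.6 and 32.6 mol%.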